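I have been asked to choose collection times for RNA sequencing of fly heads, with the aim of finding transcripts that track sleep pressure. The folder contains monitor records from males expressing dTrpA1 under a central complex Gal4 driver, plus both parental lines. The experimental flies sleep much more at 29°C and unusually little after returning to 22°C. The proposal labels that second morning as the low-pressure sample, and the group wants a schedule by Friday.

Everything hangs on that sample label. If the driver also reaches the ventral nerve cord, brain neurons could be causing the extra sleep and cord neurons the later wakefulness. I would get a gene list either way, with nothing to warn me that it had little to do with sleep pressure. The parental records cannot help, since they remove activation everywhere at once.

So my first job is a tsh-Gal80 experiment to block Gal4 in the cord. I must check that our target cells do not express tsh, or this approach is unsuitable.

I will cross the driver to UAS-dTrpA1 alone and to UAS-dTrpA1 with tsh-Gal80, adding driver-only and effector-only controls with and without the repressor. I also need GFP images of brains and cords from both backgrounds at identical settings. I can interpret the behaviour only if cord labelling goes and the target stays.

All groups will run together, using males and the original lighting, through a 22°C baseline, 24 hours at 29°C and at least one whole recovery day. Once for activation and once for recovery, I will compute (experimental sleep − its baseline) − (control sleep − its baseline). Then I will test the genotype-by-Gal80 interaction for each phase, because lost significance alone proves little.

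If induction holds and the drop disappears, the drop requires tsh-expressing cells and the low-pressure label must go. Induction has to be comparable for that verdict, as less extra sleep could simply mean less rebound. If both phases hold, I can collect from the Gal80 flies, calling homeostasis a working hypothesis. If neither holds, I cannot attribute either to our target alone.

We would still need video and arousal tests to establish sleep, and drivers sharing only the off-target expression to narrow down the region. This dissociation has little evidence behind it so far, so I cannot predict our outcome. Friday's schedule will put the crosses before any sequencing.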